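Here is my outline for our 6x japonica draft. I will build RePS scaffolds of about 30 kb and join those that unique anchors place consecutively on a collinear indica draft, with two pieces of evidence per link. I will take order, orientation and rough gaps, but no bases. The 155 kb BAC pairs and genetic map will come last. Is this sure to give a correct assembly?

This procedure works for such drafts, giving megabase super-scaffolds that largely agree with the map, whereas going directly to BACs five times your scaffold length can nearly double the span. It does not guarantee every join, since indica's order can hide real rearrangements and markers test only long-range order. Expect roughly a tenth of the assembled sequence, with very few genes, to remain unmapped. Add a marker-order check and a comparison of gapped span against an independent genome size, and proceed in the order you propose.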